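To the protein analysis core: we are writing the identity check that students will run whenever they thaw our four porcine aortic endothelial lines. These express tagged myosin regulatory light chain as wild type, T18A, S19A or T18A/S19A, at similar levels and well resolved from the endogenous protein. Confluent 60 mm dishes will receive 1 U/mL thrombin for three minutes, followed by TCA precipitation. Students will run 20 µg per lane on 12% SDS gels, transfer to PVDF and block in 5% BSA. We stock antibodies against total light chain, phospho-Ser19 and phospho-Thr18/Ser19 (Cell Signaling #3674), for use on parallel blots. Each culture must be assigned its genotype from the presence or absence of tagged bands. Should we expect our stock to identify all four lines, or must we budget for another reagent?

The total light chain antibody should show a tagged band in every line, so identification rests on the other two. Phospho-Ser19 should detect wild type and probably T18A, but neither line lacking Ser19. If #3674 strictly requires both phosphates, it will detect only wild type, leaving S19A and T18A/S19A indistinguishable. On that reading you would need another reagent.

However, the description of an antibody as specific for diphosphorylated light chain applies to the normal protein. There, Ser19 is generally phosphorylated first, and Thr18 phosphate alone is scarce. To be useful, the antibody need only reject the unphosphorylated and Ser19 monophosphorylated forms, which recognition of phospho-Thr18 would accomplish. Your S19A line breaks the link between the two sites. A polyclonal reagent such as #3674 could well contain antibodies that bind phospho-Thr18 with alanine beside it, so its name does not establish that this lane will be blank.

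Would Thr18 be phosphorylated without Ser19? Myosin light chain kinase strongly prefers Ser19, but that preference is not an absolute requirement for priming. Thrombin also strongly activates Rho kinase in endothelium, which can phosphorylate both sites. Three minutes is a suitable time, and TCA should preserve the result. Endogenous light chain won't confuse the scoring because it is resolved, and it provides a stimulation control in every lane. Similar expression also makes a false negative from low abundance unlikely.

I therefore expect wild type to react with both phospho antibodies, T18A with phospho-Ser19 only, S19A with #3674 only, and T18A/S19A with neither. The S19A band is an inference, and the main risk is that it proves absent or too faint for students to score. I would put the chance of four usable patterns at about two in three.

Plan on your existing stock without budgeting for another reagent now. Before issuing the protocol, run the four known lines side by side once, and adopt that key only if S19A is clearly positive with #3674 at an exposure where T18A and the double mutant are blank.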